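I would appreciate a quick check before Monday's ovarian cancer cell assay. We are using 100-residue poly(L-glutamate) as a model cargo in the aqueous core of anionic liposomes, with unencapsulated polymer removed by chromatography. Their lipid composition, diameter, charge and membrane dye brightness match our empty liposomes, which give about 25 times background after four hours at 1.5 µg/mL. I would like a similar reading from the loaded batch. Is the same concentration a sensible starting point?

The fluorescence in this assay comes from liposomes whose outer surfaces contact cells and then remain bound or are taken in. Poly(L-glutamate) can hinder that contact when it is densely end-grafted on the outside. Yours is enclosed in the core, so cells meet the same surface as before, and there is no reason to prepare extra lipid.

Go ahead at 1.5 µg/mL for four hours, expecting roughly 25 times background. Include your usual empty liposomes and untreated wells, subtract autofluorescence, and compare the two preparations directly.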